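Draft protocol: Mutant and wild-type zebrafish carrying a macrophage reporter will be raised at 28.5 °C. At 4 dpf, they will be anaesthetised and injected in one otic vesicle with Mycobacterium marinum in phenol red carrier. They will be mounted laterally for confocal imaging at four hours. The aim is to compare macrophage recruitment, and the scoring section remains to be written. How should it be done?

Comments: Scoring means drawing a line around a response, and an organ's outline is the tempting choice. Yet any cells that are attracted without being admitted then vanish from the result.

The vesicle wall serves well at 3 dpf, but in your older larvae macrophages enter less readily and cluster around the ear. Stopping at the wall would underestimate recruitment and might make a defective mutant appear normal. Unless you can inject a day earlier, proceed as follows.

1. Add mock injections for both genotypes, and image well beyond the vesicle.
2. In a wild-type pilot, find the distance from the wall at which infected and mock macrophage densities meet. Fix this as your band width.
3. Count vesicle and band separately, then add them.
4. Subtract each genotype's mock mean from its infected mean.
5. Confirm that the conclusion holds with slightly narrower and wider bands.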